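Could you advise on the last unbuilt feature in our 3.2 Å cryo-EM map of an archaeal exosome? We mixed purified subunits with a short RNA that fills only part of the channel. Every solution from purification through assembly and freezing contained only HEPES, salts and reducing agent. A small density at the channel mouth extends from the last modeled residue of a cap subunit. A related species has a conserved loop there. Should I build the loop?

Yes, try the loop first. Small density in an empty RNA channel can be a leftover nucleotide when one was supplied at high concentration during assembly, even if it was diluted afterward. You supplied no free nucleotide at any stage, so that explanation has no source here, and your density joins the protein chain. Extend the model from the last placed residue, using the homolog and your sequence alignment as guides. Refine against one half-map, check against the other, and stop building where the backbone density fades.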